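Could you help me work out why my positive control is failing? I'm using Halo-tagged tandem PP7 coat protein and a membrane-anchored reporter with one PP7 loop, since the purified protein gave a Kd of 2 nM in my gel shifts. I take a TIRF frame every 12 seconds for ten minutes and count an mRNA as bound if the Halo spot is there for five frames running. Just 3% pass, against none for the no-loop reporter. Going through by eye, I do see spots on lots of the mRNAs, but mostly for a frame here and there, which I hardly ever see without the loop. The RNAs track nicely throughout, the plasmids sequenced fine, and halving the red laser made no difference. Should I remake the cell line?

No, keep the cell line. Your spots depend on the loop, so the coat protein binds but leaves too soon to pass your filter. Despite its nanomolar Kd in vitro, tandem PP7 coat protein can leave a loop within a few seconds in cells, and the loop is then reoccupied. Five frames demands at least 48 seconds of binding, and 12-second intervals miss most visits. Bleaching is unlikely, since halving the laser changed nothing.

First, rescore your existing movies as the fraction of frames in which each RNA has a Halo spot, without bridging gaps. Compare that with the no-loop reporter, and with RNA positions shifted by a micron to estimate chance overlap. A clear excess means your control works.

Next, to score recruitment, label with around 100 nM ligand for 30 minutes and wash well, so that unlabelled coat protein doesn't occupy the loop. Take 500 ms exposures every 2 seconds for five minutes, and count an mRNA as positive if it colocalises for at least 8 seconds at least once. With one loop, many mRNAs may still not pass. If events stay scarce, check the loop's predicted fold with its flanking sequence and add unstructured spacers if needed.

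Measure dwell in your own cells separately, with about 1 nM ligand and 100 ms exposures every 200 to 300 ms. Drop the 8-second cutoff, which would discard most visits, and measure bleaching in fixed cells at the same settings.

For a control that stays lit for minutes, use 6 to 12 loops, whose signal persists as individual proteins exchange. Keep the single loop for testing whether you can detect single binding events.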